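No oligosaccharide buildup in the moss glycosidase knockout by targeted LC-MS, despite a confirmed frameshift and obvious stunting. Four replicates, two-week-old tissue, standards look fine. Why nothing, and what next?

Most likely the substrate isn't among the things you're measuring. Many glycosidases trim polymers or glycoconjugates, so a knockout can alter the wall without accumulating free oligosaccharides. I'd first digest alcohol-insoluble residue from mutant and wild type, about 2 to 5 mg each, with an endo-enzyme suited to the predicted substrate. Compare these by full-scan LC-MS, alongside soluble extracts and concentrated spent medium, since apoplastic fragments readily escape from moss.

Free oligosaccharides can also accumulate in oxidised form, which a targeted method misses. That is uncertain in moss but cheap to check, so run the soluble samples in high-resolution negative mode and search 15.995 Da above each expected deprotonated ion. Fragment any hits. For a 4-substituted reducing-end hexose, a loss of 136 instead of 120 places the extra oxygen on that residue.

Next comes extraction loss or ion suppression, which clean standards don't test. Spike mutant samples before and after extraction, which takes only a day. A weak signal from just the early spike means losses, while two weak signals mean suppression, calling for dilution or graphitised carbon cleanup.

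Another possibility is remaining activity, from a paralogue or a transcript that bypasses the frameshift. Assay extracts, including salt-eluted wall proteins, on the natural substrate if possible. If activity persists, sequence the cDNA, then delete the whole gene or the expressed paralogue.

Four replicates should reveal a large buildup, so put further effort into sampling at one and four weeks, matching developmental stage where you can. Also confirm the stunting with an independent allele or complementation, and check ploidy if you transformed protoplasts. Off-target changes or polyploidy could alter growth regardless of your gene.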